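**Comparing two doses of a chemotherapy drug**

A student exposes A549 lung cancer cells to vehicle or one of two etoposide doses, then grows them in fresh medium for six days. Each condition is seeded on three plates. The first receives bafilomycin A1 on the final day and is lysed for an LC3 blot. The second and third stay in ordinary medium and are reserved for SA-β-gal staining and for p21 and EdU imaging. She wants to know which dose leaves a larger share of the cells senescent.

Most people would begin by counting blue cells after SA-β-gal staining, and here that is a sound choice. The count can mislead when the stained cells have themselves received bafilomycin, which can suppress the signal for a week after removal while other senescent features persist. In this experiment, the only cells given the inhibitor went into the lysate. The student can therefore follow the usual procedure.

1. Check that the cultures are subconfluent, since crowding can produce staining in cells that are not senescent.
2. Rinse the second plate with PBS, fix for three to five minutes in 2% formaldehyde and 0.2% glutaraldehyde, and rinse again.
3. Add fresh staining solution containing 1 mg/mL X-gal, 5 mM potassium ferrocyanide, 5 mM potassium ferricyanide, 150 mM sodium chloride and 2 mM magnesium chloride in 40 mM citric acid/sodium phosphate buffer at pH 6.0.
4. Seal the plate and incubate it at 37 °C for 12 to 16 hours, giving every condition the same time. Use an incubator without added carbon dioxide, which would lower the pH.
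5. With the conditions concealed, score at least 200 cells per well in randomly chosen fields. Divide the number of blue cells by the total scored.
6. Label the third plate with EdU for 24 hours, then fix it and detect EdU and p21. Conditions rich in blue cells should also be rich in enlarged, p21-positive cells lacking EdU. This routine confirmation is needed because no single marker is specific for senescence.
7. Repeat with at least three independent cultures, and compare the doses using each repeat as the unit of analysis.

A consistently higher blue fraction, supported by the arrest markers, identifies the dose that leaves the greater share of cells senescent. Showing that the arrest lasts would require following regrowth in additional drug-free cultures.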